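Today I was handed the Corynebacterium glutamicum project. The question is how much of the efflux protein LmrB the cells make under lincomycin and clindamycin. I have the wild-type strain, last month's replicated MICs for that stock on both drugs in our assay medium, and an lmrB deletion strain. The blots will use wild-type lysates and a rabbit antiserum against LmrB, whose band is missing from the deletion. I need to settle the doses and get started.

A rushed blot at one high dose could make a drug look like a poor inducer when it had simply shut down translation. I need doses that suit the cells I will harvest, so can I trust the MICs I was given?

They would be unsafe if I were detecting LmrB through a tag. A tag can leave resistance to one drug untouched and cut resistance to its analogue severalfold. I would then compare parent, tagged and deletion strains on both drugs and dose from the tagged strain's values. But this antiserum detects the native protein in the very stock whose MICs were measured, in the same medium. Nothing has been added to LmrB, so there is no tagging cost to measure. I will use the existing values.

My steps are these.

1. I will grow wild type to early exponential phase in the assay medium and split the culture.

2. For each drug, I will set up twofold dilutions from half its MIC down to below one percent of it, plus an untreated control with matching solvent. The two drugs may have different useful windows.

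3. I will record growth curves and take samples before treatment and at matched times afterwards.

4. I will prepare all lysates alike, load equal total protein and include one deletion lane to identify the band. A dilution series of lysate will show whether the signal is in the linear range.

5. I will normalise each band to total protein in its lane, then divide by the untreated value for that time.

6. I will repeat this with three independent cultures and plot fold change against dose beside the growth data, marking the doses that slowed growth.

If the band stays flat across doses that permit growth, I will report no detectable induction under these conditions. The starter cultures can go in tonight.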